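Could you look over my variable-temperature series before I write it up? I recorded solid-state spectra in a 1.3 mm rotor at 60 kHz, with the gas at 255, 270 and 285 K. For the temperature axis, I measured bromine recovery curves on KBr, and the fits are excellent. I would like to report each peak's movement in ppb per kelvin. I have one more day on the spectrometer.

Spend that day on the temperature axis. Near room temperature, KBr T1 responds so weakly that small biases cost several kelvin. It can sit about 10 K from the KBr shift reading and exaggerate a span by half, even while following your set points. Your coefficients would then be a third too small. This isn't seen in every lab, so find out whether it happens in yours.

Keep your spinning rate and gas flows, and revisit all three settings.

First, record the ⁷⁹Br shift alongside T1. Correct for field drift and use T = T_ref − (δ − δ_ref)/0.025, taking the reference at a known temperature with slow spinning.

Next, and most importantly, run neat methanol in a sealed rotor. Its hydroxyl–methyl separation Δ, in ppm, gives T = 409.0 − 36.54Δ − 21.85Δ² between 180 and 330 K.

Finally, tabulate the absolute temperatures and, separately, the spans. Use methanol if either KBr span matches it within 1–2 K, without averaging in the outlier. State your choice and the discrepancies. If no pair agrees, give the range of coefficients across the scales.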